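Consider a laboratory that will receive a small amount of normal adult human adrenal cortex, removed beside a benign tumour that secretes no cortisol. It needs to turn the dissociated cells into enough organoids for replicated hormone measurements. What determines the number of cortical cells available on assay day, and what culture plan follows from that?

Let N₀ be the number of cortical cells seeded. In each round of culture, they multiply by a factor g, and a fraction r survives passaging. After n rounds, the number available is

N = N₀ × (g₁r₁) × (g₂r₂) × … × (gₙrₙ).

A round adds material only when its product gr exceeds one.

Consider r first. In Matrigel, the usual support for epithelial organoids, primary adult human adrenocortical cells grow adherently and most are lost at passaging. Thus r is below one half, and the cells must more than double merely to break even. In matrix-free suspension, they self-assemble into cortisol-secreting organoids that expand through passaging, so gr exceeds one in the early rounds. This settles the format.

Now consider g. Growth in suspension is rapid until about passage three and then slows markedly. Later rounds therefore add much less, and extrapolating the early rate overestimates N. This settles the schedule.

Accordingly, seed 30,000 cells per well without matrix in low-adhesion 24-well plates, count at each passage, and fit the number of hormone replicates to the cells available by passage three.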